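Two good fits to a dim retinal fluorescence decay are easily mistaken for interchangeable ones. Yet pooling each cell's photons gives longer lifetimes than fitting small pixel patches, possibly because sparse counts miss the slow tail.

Likewise, repeated simulations of a ring-shaped peptide can settle on one wrong shape, because none crosses the barrier leading out of it. In both cases, checks made within a method cannot see what the method itself contributes.

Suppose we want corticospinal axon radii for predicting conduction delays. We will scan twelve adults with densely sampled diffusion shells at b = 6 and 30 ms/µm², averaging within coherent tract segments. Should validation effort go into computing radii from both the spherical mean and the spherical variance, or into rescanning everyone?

Rescanning reuses one model and estimator, so their errors simply recur. The rescan corresponds to the repeated simulation, and the two estimators to the two lifetime fits. If other cells add signal, we could obtain reproducibly oversized axons and predict delays that are too short.

Compute both. They must agree if one axonal compartment supplies the signal, but can differ systematically while each repeats well. The variance cancels cell bodies, yet simulated glial processes inflate both radii, usually the mean's more. Average to a signal-to-noise ratio around 100, test paired differences per segment, and vary parallel diffusivity over 2.0–2.6 µm²/ms. If a gap persists, glia are a plausible but unproven cause. Report both as effective MR radii, and do not convert either directly into delays.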